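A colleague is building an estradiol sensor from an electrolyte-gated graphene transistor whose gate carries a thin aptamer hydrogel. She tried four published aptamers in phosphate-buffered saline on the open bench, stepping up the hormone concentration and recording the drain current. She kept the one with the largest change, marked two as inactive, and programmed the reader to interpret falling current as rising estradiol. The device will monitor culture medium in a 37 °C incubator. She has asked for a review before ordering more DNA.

The order should wait, because both the ranking and the programmed direction are known only at bench temperature. This sensor reports a change in DNA shape. Warming appears to alter the shapes an aptamer adopts before binding, so the same ligand may compact the layer, extend it or barely move it. Her winner could go silent or read backwards in the incubator while still binding, and a reject could work well there.

She should repeat the comparison as follows.

1. Make at least three gels for each of the four aptamers, plus nonspecific DNA controls, matching loading and buffer.
2. Hold the gels at 21, 25, 35 and 37 °C in turn. At each setting, repeat blanks until they are steady.
3. Add estradiol in ascending concentrations, allowing 15 minutes for each.
4. Switch the gate on and off, and record the output amplitude ΔV across a load resistor. Calculate R = ΔV − ΔV₀ against the blank at that temperature, keeping the sign.
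5. Where R clearly exceeds the controls, fit R = Rmax·c/(KD + c), with c the free estradiol concentration. This KD is only apparent, since immobilization can weaken aptamers unequally.
6. Assign a direction to each aptamer at each temperature, adding points around any null or reversal. Choose one that stays strong with one sign across the incubator's range, or thermostat the sensor away from its null.

Transfer curve shifts should agree with the amplitudes, and non-faradaic impedance should show the capacitance change reversing wherever the signal does. At a null, calorimetry separates silent binding from lost binding.

Estradiol's neutrality is no reason to abandon the design. Even a dilute gel in physiological salt can respond, evidently because refolding changes its capacitance, C ≈ εA/t, through permittivity, area and thickness. The evidence for all this is narrow and comes from cortisol aptamers on organic transistors, so her own measurements must establish whether and where anything reverses.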